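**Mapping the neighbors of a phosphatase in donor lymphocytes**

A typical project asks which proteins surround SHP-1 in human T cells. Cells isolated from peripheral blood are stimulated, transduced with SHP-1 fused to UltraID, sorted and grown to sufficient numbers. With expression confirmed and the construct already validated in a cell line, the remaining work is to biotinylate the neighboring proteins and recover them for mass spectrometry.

Supplement normal growth medium with 500 µM biotin and incubate for 16 hours, shortening this to about 2 hours for time-resolved questions. The familiar cell-line treatment of 50 µM for 10 minutes can produce no measurable labeling in expanded primary T cells. Prior biotin depletion should be avoided because it can induce stress. Wash extensively before lysis and capture. Since these conditions have not been established across baits, titrate dose and duration by streptavidin blot, comparing against cells without added biotin and an inert control fusion.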